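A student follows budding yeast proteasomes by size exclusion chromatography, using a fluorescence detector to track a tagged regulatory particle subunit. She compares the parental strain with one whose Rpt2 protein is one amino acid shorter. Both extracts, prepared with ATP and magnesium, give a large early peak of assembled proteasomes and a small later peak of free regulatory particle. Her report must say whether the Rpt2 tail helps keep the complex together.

Question 1: Would adding Nas6, which dissociates weakened proteasomes, settle the matter?

No. One-residue truncations sensitize Rpt3 and Rpt5, but this Rpt2 allele resists Nas6 even though the tail contributes.

Question 2: Which mutant does she need?

She needs Rpt2 lacking all three HbYX residues. It survives and provides enough assembled proteasome for analysis.

Question 3: What should she measure?

She should run mutant and parent with and without Nas6, watching for a mutant-specific shift toward the later peak. Rpt2's effect is comparatively small and known only qualitatively, so native immunoblots should confirm it.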